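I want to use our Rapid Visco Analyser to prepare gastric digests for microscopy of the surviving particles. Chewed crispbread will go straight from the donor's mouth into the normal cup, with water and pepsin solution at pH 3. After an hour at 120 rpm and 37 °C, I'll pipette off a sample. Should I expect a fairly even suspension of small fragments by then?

You are relying on rotation in a smooth vessel to disperse something that sticks to itself. Such material can follow the stirrer around as one piece, probably because it never strikes anything at rest. Some crispbreads make a cohesive bolus, so you may well find a surviving lump in thin liquid. Your pipette would collect only what had escaped, and your slides would miss the rest.

Keep the standard paddle, and line the cup with three vertical plastic baffles, each 1 × 1 × 50 mm and 120° apart, leaving about 1 mm clear. Check in a trial run that the paddle turns freely with no lump aboard. Even then, crispbread can take around 90 minutes, so log viscosity every second. Brief spikes probably signal large fragments catching, and if they are still appearing at one hour, treat your sample as only partly disintegrated.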